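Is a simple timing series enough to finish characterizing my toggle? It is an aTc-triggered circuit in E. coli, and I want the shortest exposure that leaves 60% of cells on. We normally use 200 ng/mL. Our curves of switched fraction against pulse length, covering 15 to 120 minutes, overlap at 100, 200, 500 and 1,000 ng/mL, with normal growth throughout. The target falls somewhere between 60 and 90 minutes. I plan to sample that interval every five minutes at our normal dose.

Yes, go ahead. A timing series at one concentration misleads when the dose is adequate for continuous induction but too weak to flip the switch quickly. In that case, more inducer can shorten the required pulse severalfold. Your curves already overlap across a tenfold range, including brief exposures, so switching speed has plateaued with dose and 200 ng/mL lies on that plateau. Another concentration series would gain you nothing.

Pulse off cells for 60 to 90 minutes in your five-minute steps. Wash twice and let them double several times without aTc. Include a construct lacking the feedback repressor, which should return to off, to rule out carryover and lingering reporter. Set your gate on uninduced cells, and take the earliest time that reliably reaches 60% in replicate cultures.

Report that time with the concentration, the fraction on and the interval since washing, and mention that higher doses were no faster. Confirm too that the state holds for as long as you need under your working growth conditions.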